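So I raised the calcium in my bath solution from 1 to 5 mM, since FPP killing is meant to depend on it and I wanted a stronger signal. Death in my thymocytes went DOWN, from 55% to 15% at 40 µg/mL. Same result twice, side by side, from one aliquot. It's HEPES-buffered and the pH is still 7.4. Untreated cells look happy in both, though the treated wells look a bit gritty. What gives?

You've most likely precipitated the FPP. Pyrophosphate groups bind calcium strongly, and at 40 µg/mL (roughly 90 to 100 µM) the extra calcium could readily pull the lipid out of solution. That would explain both the lost killing and the grit appearing only in treated wells. Killing can still depend on calcium, because you've probably lowered the effective dose at the same time.

A less likely contribution is that high calcium stabilises membranes or reduces channel activity. If your bath contains phosphate, calcium phosphate could also be carrying lipid down, so leave that out.

To check:

1. Add FPP to cell-free buffer containing 1, 2, 3 and 5 mM calcium, with matching vehicle controls. Incubate as usual and look under the microscope. Grit that needs both FPP and high calcium confirms precipitation.
2. Spin the 1 and 5 mM mixtures at about 16,000 g for 10 minutes. Measure FPP in the supernatants by LC-MS if you can. Otherwise, test them on cells after adding enough pH-adjusted EGTA to the latter to restore about 1 mM free calcium, rechecking the pH. If killing stays low relative to the 1 mM sample, the lipid went into the pellet. If it returns, calcium was protecting the cells or binding FPP reversibly.

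For a stronger signal, add the calcium last. Wash the cells into calcium-free saline, give them FPP for 10 minutes, then start the killing with CaCl₂ to 2 mM, mixing promptly. This probably lets the lipid reach the cells before calcium can precipitate it. You may need severalfold less, so try 10, 20 and 40 µg/mL, with FPP-only and calcium-only controls. The gain isn't certain in thymocytes, so compare both orders in the same buffer.

If you need calcium present throughout, go back to 1 mM. Your 55% is already a useful window, since you can see changes in either direction. Try a longer exposure before 60 or 80 µg/mL FPP, watching for grit. Either way, make intermediate dilutions in calcium-free buffer, so concentrated lipid never sits in calcium.

To demonstrate calcium dependence, titrate downwards instead, using 1, 0.3 and 0.1 mM, plus calcium-free buffer with 0.5 mM EGTA. Keep magnesium constant and include untreated cells in each condition.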